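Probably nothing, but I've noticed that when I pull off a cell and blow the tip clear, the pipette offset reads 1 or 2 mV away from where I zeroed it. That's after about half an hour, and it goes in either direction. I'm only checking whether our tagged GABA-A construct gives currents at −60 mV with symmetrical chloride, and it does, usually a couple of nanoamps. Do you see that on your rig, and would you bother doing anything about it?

A drift of 1 or 2 mV in either direction over half an hour is normal, and I wouldn't do anything about it. It usually reflects small changes at the silver/silver chloride electrodes. With about 60 mV of driving force, it changes the current by only around 3%, which has no bearing on whether your construct works.

Just keep zeroing before each seal. If the drift starts exceeding about 5 mV or runs steadily one way, rechloride the pipette wire (15 to 20 minutes in bleach, then rinse) and check the bath ground. Lightly fire-polishing the back of your capillaries helps stop them scraping off the coating.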